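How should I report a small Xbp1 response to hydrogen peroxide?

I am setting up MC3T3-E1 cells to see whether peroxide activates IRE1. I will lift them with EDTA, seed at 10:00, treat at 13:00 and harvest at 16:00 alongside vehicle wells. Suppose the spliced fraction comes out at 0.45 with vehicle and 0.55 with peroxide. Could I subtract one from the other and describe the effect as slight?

Calling that effect slight would treat your vehicle wells as resting cells, and on this schedule they are not. Routine passaging causes substantial Xbp1 splicing in MC3T3-E1 cells as they reattach and spread. It peaks around 6 hours after plating, just when you intend to harvest. Lifting with EDTA alone produces about as much as trypsin does.

The spliced fraction tops out at 1, so starting high leaves less room for a response and could make peroxide look weaker than it is. Subtraction does not rescue the comparison. It assumes that the responses to passaging and peroxide simply add, which has not been established. A difference of 0.10 would describe freshly replated cells, and you could not take it as the response of resting ones.

Passaging-induced splicing is back to baseline by 24 hours, so the fix is to wait. Seed all wells together on the same type of plate by 13:00 the day before. Add peroxide or vehicle at 13:00, harvest both at 16:00, and report the difference from that experiment.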